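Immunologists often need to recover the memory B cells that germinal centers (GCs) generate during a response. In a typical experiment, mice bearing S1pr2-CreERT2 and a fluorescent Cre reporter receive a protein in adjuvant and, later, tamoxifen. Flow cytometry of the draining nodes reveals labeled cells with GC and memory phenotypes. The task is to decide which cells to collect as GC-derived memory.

Divide the labeled memory population by division history before collecting it. At early and late times alike, the driver also marks activated cells that reach memory outside GCs after few divisions. They may account for half the gate. Requiring class switching loses over half the desired cells, whereas requiring antigen binding can favor the contaminants.

Pair a ZsGreen Cre reporter with Vav-tTA and Col1a1-tetO-H2B-mCherry, so that proliferation dilutes mCherry during doxycycline treatment. Begin on day 6 with 2 mg intraperitoneally, and maintain 1 g/L in water containing 5% sucrose through day 12. Tamoxifen follows on day 9, and harvest on days 12–19. From live B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ singlets, collect the mCherry-low cells, placing the threshold between the individual animal's follicular and GC populations.

The product is predominantly GC-derived, since cells can also proliferate extensively elsewhere. Evidence across laboratories is mixed, so establish in each new model that GC cells are nearly all low, high memory is essentially unswitched, and low memory bears more somatic mutations.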